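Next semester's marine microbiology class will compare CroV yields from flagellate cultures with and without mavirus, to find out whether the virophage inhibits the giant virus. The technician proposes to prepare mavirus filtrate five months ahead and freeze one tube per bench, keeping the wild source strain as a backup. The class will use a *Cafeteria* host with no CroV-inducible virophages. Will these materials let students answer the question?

Students would wrongly conclude that mavirus does nothing. Inhibition requires infectious particles, and thawed filtrate has none, so both treatments amount to CroV alone. If freezing damages capsids, DNA counts could still look reassuring. The wild backup releases varying mixtures.

The stored material must therefore regenerate one defined virophage, which an integrated copy can do. Add fresh, CroV-free filtrate to the class host, allow a week for integration, then clone and freeze qPCR-positive cells. Verify that a thawed vial yields infectious mavirus before abandoning live stocks. Just before class, induce with CroV, amplify once, and issue fresh filtrate.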